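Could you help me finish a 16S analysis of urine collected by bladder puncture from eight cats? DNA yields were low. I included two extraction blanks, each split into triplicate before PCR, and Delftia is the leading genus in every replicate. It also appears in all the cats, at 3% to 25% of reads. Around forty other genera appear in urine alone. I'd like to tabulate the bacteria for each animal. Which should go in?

Appearing only in urine proves little, because contaminants near one copy per PCR reach tubes randomly and often bypass blanks. Your consistent Delftia allows a better test.

For each cat, take the read share of Delftia, or of another top-five blank contaminant if higher in that cat. Include genera exceeding that share. Exclude those below about 20% of it, even when missing from blanks. Mark those between as likely only if no blank contains them.

Should later low-yield batches lack a consistent contaminant, run replicate PCRs and retain only repeating genera unexplained by controls.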